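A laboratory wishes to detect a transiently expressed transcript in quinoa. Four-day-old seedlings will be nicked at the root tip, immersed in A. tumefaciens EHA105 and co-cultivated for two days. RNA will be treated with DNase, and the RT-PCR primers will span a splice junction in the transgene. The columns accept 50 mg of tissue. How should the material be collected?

Vector DNA is unlikely to give a false positive, given the DNase and the junction primers. The harder matter is that the whole plant meets the bacteria while only one spot is wounded, inviting the assumption that expression will be there. Yet a wound may merely stimulate bacteria that go on to transform more susceptible tissue elsewhere. If quinoa behaves that way, collecting the nicked roots would make a successful delivery look like a failure.

The suspicion comes from young ice plant seedlings, where removing the root tip improves EHA105 transformation, but staining appears mostly in cotyledons and not in roots. The cause is unconfirmed, and quinoa may differ, so map expression before choosing. Infect a pilot batch with intron-containing GUS, matching the strain, promoter, age and timing. Stain the seedlings whole and score cotyledons, hypocotyls and roots separately. Then harvest the organ that stains most reliably, pool less than 50 mg, blot it and freeze it immediately.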